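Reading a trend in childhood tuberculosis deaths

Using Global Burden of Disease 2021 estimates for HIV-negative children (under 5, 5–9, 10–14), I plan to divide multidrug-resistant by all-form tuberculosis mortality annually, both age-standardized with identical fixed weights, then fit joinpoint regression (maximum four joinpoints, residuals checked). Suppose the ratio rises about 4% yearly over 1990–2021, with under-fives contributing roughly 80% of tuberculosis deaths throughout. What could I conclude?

The ratio passes through three handling steps: modelling, standardization and joinpoint fitting. Standardization could do more than remove demographic change, because the standardized ratio is an average of the age-specific resistant shares, each weighted by its group's contribution to standardized tuberculosis mortality. Those contributions can drift even with fixed population weights. However, 4% yearly for 31 years is roughly a 3.4-fold rise. Producing that by reweighting would require very different shares between ages and a large shift in where deaths occur. With identical weights above and below the line, and under-fives supplying about 80% of deaths throughout, there is little room for such a shift.

Modelling matters more to the wording. Resistance is rarely confirmed in young children, so these estimates borrow heavily from broader surveillance and assumptions about excess mortality, especially in the early years. They also arrive smoothed, and joinpoint regression treats them as observations. Its intervals will therefore be too narrow even if the residuals look acceptable, and a breakpoint may reflect the model or its inputs. This limits claims about precise rates and dates, but the rise remains a valid description of the estimates.

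Division also removes the absolute burden. If all-form mortality fell by more than roughly 4% yearly, resistant mortality could have fallen while its share climbed, so both rates should be shown alongside the ratio.

The supported conclusion is that multidrug-resistant disease accounts for a growing share of estimated tuberculosis mortality in HIV-negative children, a little more than tripling over 1990–2021 and mainly reflecting under-fives. Age standardization is not a credible explanation. The 4% is a period average, so the fitted segments should show whether the rise continued recently. The ratio alone does not establish more resistant deaths, greater transmission or worsening treatment outcomes.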